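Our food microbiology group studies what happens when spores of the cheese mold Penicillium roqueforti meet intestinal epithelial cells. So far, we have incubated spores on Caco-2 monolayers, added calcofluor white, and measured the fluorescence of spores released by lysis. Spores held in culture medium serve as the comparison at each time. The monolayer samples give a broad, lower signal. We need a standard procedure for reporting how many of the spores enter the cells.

Determine entry from three-dimensional images. Aspergillus conidia on airway cells can stain poorly without being inside, so comparison with spores grown alone can turn a small minority into an apparent large majority. The evidence is narrow and may not extend to this mold, but step 8 lets you check.

1. Label all spores before adding them, so that each can be found. Calcofluor is acceptable for this purpose. Hold serum constant because it reduces staining.
2. Include a very early sample, when entry should be negligible, to expose false positives. Run macrophages alongside to show that you can detect real uptake. They should engulf most associated spores in about an hour.
3. Wash and fix at every time point, then apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes. This supplies the host boundary.
4. Acquire confocal z-stacks spanning the entire monolayer, because a spore resting on top can look internal in one plane.
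5. Examine orthogonal views and call a spore internal only when it is completely within that boundary. This step matters most, since it makes the answer independent of brightness.
6. Classify 100–200 cell-associated spores per well in three wells, and perform three independent experiments to capture variation between cultures.
7. Compute 100 × internal / (internal + surface-bound). Do not describe this as a share of the inoculum, because washing removes many spores.
8. Before returning to flow cytometry, add calcofluor to live cocultures whose spores were not prestained with it, and confirm that plainly external spores are bright. Also require distinct flow populations and agreement with the stacks, including the early sample. Cell-free controls cannot reveal an effect caused by the cells.
9. Test any uptake inhibitor on spores alone with FUN-1, because drugs such as cytochalasin D can suppress fungal metabolism directly. An inactive spore is not necessarily dead or engulfed.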